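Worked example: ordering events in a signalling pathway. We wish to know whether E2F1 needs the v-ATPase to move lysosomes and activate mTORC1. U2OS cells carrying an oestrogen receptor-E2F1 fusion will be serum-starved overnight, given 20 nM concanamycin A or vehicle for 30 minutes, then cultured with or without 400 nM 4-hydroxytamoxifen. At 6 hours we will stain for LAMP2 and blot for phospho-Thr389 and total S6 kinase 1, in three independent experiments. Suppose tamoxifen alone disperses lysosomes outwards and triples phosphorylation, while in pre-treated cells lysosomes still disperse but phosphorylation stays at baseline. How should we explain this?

I see two outputs of E2F1, and only one is lost. Could concanamycin be acting on something other than the v-ATPase? It is potent and selective at 20 nM, so an unrelated target would have to abolish the whole response at a dose where the known target already explains it. That seems unlikely. Continued dispersal also argues against general poisoning or failure to activate the fusion.

Could the drug be moving lysosomes itself, disguising a block? The concanamycin-only dishes will show that, and I take dispersal to mean a shift relative to those. The loss of phosphorylation suggests the inhibitor was working during the experiment.

I would conclude that E2F1 needs v-ATPase activity to activate mTORC1, as read by S6 kinase Thr389, but not to move lysosomes outwards. This fits the pump's role in supporting amino acid signalling and mTORC1 recruitment at the lysosomal surface, while movement relies on microtubule motors. Dispersal is therefore insufficient for activation when the pump is inhibited. Movement could lie upstream of the v-ATPase-dependent step or on a parallel branch. These data don't distinguish those arrangements, or show whether E2F1 stimulates the pump or simply needs it running.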